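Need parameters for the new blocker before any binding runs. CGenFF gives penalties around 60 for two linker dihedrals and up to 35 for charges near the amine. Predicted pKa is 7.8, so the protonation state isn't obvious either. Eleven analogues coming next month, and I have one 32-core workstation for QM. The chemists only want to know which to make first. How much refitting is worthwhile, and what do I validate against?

Refit the two linker dihedrals, check the amine charges, and stop after about a week. Penalties measure how poor the analogy is, so the parameters may prove fine, and work on the shared scaffold carries over to the analogues.

1. Build both protonation states. A pKa of 7.8 means about 70% protonated at pH 7.4, and predictions can miss by a unit. Start with the cation for a cation-channel cavity.
2. Scan each dihedral on a capped fragment in 15° steps at MP2/6-31G(d), which your workstation can handle. Refit with ffTK or FFParam if minima are misplaced or low-energy regions differ by over 1 kcal/mol.
3. Check charges against HF/6-31G(d) water interactions using CGenFF's scaling conventions, adjusting only for errors above about 0.5 kcal/mol.
4. Validate against QM energies of whole-molecule conformers excluded from the fit, then against any measured potencies or mutational data.
5. Reuse the parameters across the series, scanning only new high-penalty rotatable bonds.

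With a credible pose, rank by relative binding free energies, treating gaps under 1 kcal/mol as ties. Without one, use docking and suggest a few diverse compounds first. If the linkers vary widely, OpenFF with BespokeFit and an Amber protein setup is easier.

Ask for a measured parent pKa, since protonation errors could outweigh the refitting.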